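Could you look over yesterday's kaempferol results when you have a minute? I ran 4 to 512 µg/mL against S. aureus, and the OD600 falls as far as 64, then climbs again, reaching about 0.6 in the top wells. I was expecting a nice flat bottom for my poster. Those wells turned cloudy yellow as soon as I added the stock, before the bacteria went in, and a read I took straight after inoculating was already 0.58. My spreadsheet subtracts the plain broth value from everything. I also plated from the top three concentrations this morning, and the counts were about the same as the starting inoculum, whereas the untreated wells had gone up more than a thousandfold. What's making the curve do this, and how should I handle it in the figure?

The rise is almost certainly precipitated kaempferol scattering light. The wells clouded before the bacteria went in, 0.58 of the final 0.6 was there from the start, and your counts show no net growth. A plain broth blank can't correct for that.

For the poster, I'd do the following:

1. Subtract each well's own starting read from its final read. The top wells come out at about 0.02, which gives you the flat bottom legitimately. If you lack starting reads for some wells, make cell-free blanks at those concentrations and incubate them the same way.
2. Plot change in OD600 against concentration on a log2 axis, using open symbols wherever there was precipitate.
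3. Add the counts as a small panel, with the starting inoculum marked, since they're your strongest evidence.

The caption could read: "OD600 was corrected by subtracting initial readings. Open symbols indicate visible precipitation, so these concentrations are nominal. Viable counts at 128 to 512 µg/mL remained near the inoculum."

Describe the effect as bacteriostatic under these conditions, and quote 64 µg/mL as the MIC only if it's the lowest concentration with no visible growth. Next time, include compound-only wells throughout and stop at about 128 µg/mL, as going higher mostly adds solid.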